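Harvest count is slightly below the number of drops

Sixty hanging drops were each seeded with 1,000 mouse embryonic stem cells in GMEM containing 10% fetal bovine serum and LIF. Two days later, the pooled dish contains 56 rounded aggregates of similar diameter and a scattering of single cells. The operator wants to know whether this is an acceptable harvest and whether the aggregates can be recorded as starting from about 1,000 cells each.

Accept the harvest and record it as proposed. A total near the drop number can mislead when the drops contain serum-free N2B27. In that medium each drop typically forms several aggregates of differing size, so an apparent match may conceal loss, fusion or the exclusion of small ones. These drops contained serum and LIF, where one aggregate per drop is the normal outcome, just as it is for N2B27 in round-bottomed wells.

Calculate recovery in the ordinary way, dividing aggregates collected by drops seeded. Here that is 56/60, or about 93%. A few aggregates left on the lid or in the pipette would readily explain the difference.

Enter the nominal starting size as 1,000 cells per aggregate. Exclude the loose single cells with your usual debris setting, measure the diameters, and report their mean and spread together with the medium used. There is no need to repeat the batch or apply a correction, and the aggregates can go on to the next stage.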